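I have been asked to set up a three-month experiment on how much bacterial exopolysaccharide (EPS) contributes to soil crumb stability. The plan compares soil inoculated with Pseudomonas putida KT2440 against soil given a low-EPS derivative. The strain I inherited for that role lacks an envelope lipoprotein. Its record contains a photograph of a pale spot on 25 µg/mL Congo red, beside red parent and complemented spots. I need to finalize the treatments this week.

My whole comparison assumes that this strain makes less EPS. What else could make it pale? With a lipoprotein missing, its envelope may be weak, and that much Congo red could simply be holding back growth. The red complement doesn't reassure me, because it would regain dye tolerance too. I could spend months comparing two normal producers and conclude that EPS does nothing for soil.

So I will first plate tenfold dilutions of the three strains, in triplicate, on plain and dyed agar. Dividing the viable count with dye by the count without will show whether the mutant survives worse than its parent.

Sensitivity wouldn't exclude an EPS defect, so I also need separate calcofluor white and trypan blue plates, starting at 50 and 20 µg/mL respectively. I have little basis for those doses in this species. I'll check for even growth and a clear difference between the parent and an established nonproducer.

If both stains are weak, the strain remains a candidate. If they look normal, I need a different low-EPS strain before inoculating any soil.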